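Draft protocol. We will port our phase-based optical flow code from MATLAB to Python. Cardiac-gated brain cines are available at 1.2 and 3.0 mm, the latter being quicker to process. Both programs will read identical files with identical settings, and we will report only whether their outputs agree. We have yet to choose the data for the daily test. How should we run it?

Comments. Extracting tiny movements from brightness changes in large voxels would normally give me pause, since mixed contents may fluctuate in ways that pass for motion. In brain cine, voxels above about 1.8 mm can inflate displacement despite matched matrix and smoothing, probably through partial volume.

Your 3.0 mm amplitudes may well be too high. However, this could mislead you only if you interpreted them as anatomy or compared them across resolutions. A faithful port must return the same numbers from the same file, bias included, so the quicker data will serve.

1. Choose the 3.0 mm cines.
2. Set a numerical tolerance in advance.
3. Run both programs and subtract the fields voxel by voxel.
4. Pass the test if the differences are within tolerance.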